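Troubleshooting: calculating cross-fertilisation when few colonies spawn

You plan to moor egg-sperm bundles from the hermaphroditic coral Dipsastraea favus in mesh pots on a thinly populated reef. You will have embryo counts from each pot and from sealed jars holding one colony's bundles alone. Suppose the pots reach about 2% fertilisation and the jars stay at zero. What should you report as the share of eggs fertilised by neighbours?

Do not credit the difference to neighbours. In Platygyra daedalea, bundles in mesh can self-fertilise while sealed controls stay blank, enough to explain a percent or two. This is unconfirmed for your species, so check parentage.

Rear each mother's larvae separately. Genotype larvae, mothers and nearby gravid colonies, then assign paternity with each mother included as a possible father. Multiply total fertilisation by the fraction of genotyped larvae that are outcrossed.

Without genotypes, report total fertilisation as an upper bound on outcrossing and state that it could all be selfing.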